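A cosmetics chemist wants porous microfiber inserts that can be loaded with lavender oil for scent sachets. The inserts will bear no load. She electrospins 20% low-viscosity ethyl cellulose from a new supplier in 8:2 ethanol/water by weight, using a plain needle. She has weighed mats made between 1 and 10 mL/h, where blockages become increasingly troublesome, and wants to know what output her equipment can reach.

Extend the screen through 30 and 60 to 100 and 150 mL/h, under fume extraction, however poor the middle rates look.

Time spent at the tip scales as tip volume divided by flow, so very fast feeding probably outruns clogging. Departing ethanol then leaves water, which may precipitate the airborne polymer. Stability can thus return, with a withdrawn cone and porous, beadless fibers more even than slow-spun ones.

Output equals flow × polymer concentration × yield, so stopping early could forfeit a hundredfold gain. Her material is untested, so she should verify by weighing and microscopy.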